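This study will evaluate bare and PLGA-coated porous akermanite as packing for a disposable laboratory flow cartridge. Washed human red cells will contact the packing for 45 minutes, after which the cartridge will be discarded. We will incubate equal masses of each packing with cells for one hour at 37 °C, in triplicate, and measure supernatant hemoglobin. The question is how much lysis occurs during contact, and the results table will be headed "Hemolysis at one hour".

The analysis will use the one-hour measurement as planned. Akermanite can cause substantial lysis over a day of contact despite a clean early reading, which matters when longer exposure or general compatibility is being judged. Here the whole period of interest falls within the hour tested, and the heading states that time.

Using blank-corrected absorbances and one-hour controls, we will calculate hemolysis as 100 × (sample − untreated)/(water-lysed − untreated). We will report each packing's mean and spread, and classify values up to 2% as non-hemolytic at one hour.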